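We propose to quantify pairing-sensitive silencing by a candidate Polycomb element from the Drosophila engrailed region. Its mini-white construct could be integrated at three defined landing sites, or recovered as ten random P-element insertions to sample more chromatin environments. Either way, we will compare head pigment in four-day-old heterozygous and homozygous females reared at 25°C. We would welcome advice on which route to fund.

Both routes need a figure for what homozygotes would yield without silencing, and the second obliges you to assume it. When part of an analysis is settled by assumption, its mistakes resurface in the estimates. Air pollution models that omit gas combustion, for instance, can blame substantially more carbon on garbage burning while fitting almost as well, probably because shared marker compounds must be assigned somewhere.

Your assumption would be that two copies make twice the pigment. Yet mini-white on its own can greatly exceed that, by a site-dependent amount and for no established reason. A silenced insertion could thus double and be counted as negative. Homozygotes paler than heterozygotes would still be qualitative evidence, but you want a quantity.

I recommend the landing sites, because they let you put the fragment-free reporter at exactly the same positions. Budget for those three control lines, and assay both zygosities of every line with 30 to 50 matched heads per extraction. Score each site as the test heterozygote/homozygote ratio divided by that of its own control.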